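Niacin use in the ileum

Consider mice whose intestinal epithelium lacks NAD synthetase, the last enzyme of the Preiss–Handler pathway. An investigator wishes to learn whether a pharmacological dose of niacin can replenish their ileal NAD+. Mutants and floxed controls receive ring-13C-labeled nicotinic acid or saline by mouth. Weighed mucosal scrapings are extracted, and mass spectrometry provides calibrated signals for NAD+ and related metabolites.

A quick tally of 13C-NAD+ could declare niacin useless in mutants whose pool it had actually refilled. The label reports only the fate of the ring. Once niacin has formed nicotinic acid riboside (NAR), BST1 can trade that ring for endogenous nicotinamide. The product, unlabeled nicotinamide riboside (NR), needs no synthetase to reach NAD+. Niacin has then served as a ribose carrier.

The proper test is a difference in absolute content. Correct all NAD+ isotopologues for natural abundance, express them per milligram of mucosa, and sum them. For each genotype, subtract the saline mean from the niacin mean and attach a confidence interval. Repeat for the unlabeled and labeled portions separately.

A rise in the total establishes expansion, while its composition suggests the route. Labeled gains indicate ring retention. Unlabeled gains accompanied by more labeled NAR and unlabeled NR favor exchange, whereas unlabeled gains alone might reflect reduced breakdown.

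BST1's role in living animals remains unproven. Its Km for NAR is millimolar, so other tissues and dietary doses require their own measurements.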